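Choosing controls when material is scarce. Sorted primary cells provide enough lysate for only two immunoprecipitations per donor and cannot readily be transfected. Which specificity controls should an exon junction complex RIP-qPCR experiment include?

I would use one IP for a core subunit, usually eIF4A3, and the other for matched IgG at the same amount, typically 2 to 5 µg. Save 5 to 10% of the lysate as input first.

Your other specificity controls then cost only primers. Include two known spliced targets, intronless transcripts such as JUN or a replication-dependent histone, and an abundant mitochondrial mRNA for stickiness. Take background from the same amplicon in IgG, as eIF4A3 can bind intronless mRNAs weakly and normalising to them can understate enrichment. Compare percent input across transcripts, since fold over a nearly empty IgG is unstable. Run no-RT controls, because intronless amplicons also detect genomic DNA. If you fragment the RNA, compare sites about 24 nucleotides upstream of junctions with the distal last exon of the same transcript.

Validate the antibody beforehand in a cell line, at matching cell numbers, showing that it recovers MAGOH or Y14 and that knockdown reduces the signal. Intronless binding is not seen with every transcript or protocol, so check your negatives too: they should sit near IgG and be unaffected by knockdown. You can also test for binding after lysis there by mixing in lysate from another species.

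If IgG is consistently negligible in the first few donors, switch that IP to Y14 or MAGOH, as agreement between subunits is stronger evidence for the complex. If you are comparing two conditions per donor, use both IPs for eIF4A3, normalise each to its own input, and rely on the validated negative transcripts to monitor background.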